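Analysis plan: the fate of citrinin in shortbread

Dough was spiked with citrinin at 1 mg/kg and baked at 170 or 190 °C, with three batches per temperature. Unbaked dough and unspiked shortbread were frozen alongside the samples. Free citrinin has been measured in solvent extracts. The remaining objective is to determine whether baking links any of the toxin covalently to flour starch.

Reference material will be prepared from 100 mg moistened soluble starch and 200 µg citrinin, dried, heated (140 °C, 60 minutes) and digested with thermostable α-amylase (95 °C, 30 minutes). Methyl glucoside is excluded because it can deplete citrinin without giving detectable conjugates. Depletion alone will not count as binding.

Targets will be calculated as citrinin plus sugar, less H₂O and CO₂, because intact esters are too faint for screening. The primary ion is m/z 369.1544, supported by 531.2072 and provisionally 693.2600. Accepted features must fall within 5 ppm, elute before citrinin, exceed digested starch blanks more than twofold, and be absent from citrinin heated alone.

Shortbread and dough (1 g in 4 mL of 50 mM acetate, pH 4.9) will undergo the same digestion with 200 µL amylase, then receive 1 mg amyloglucosidase overnight at 55 °C. We will monitor 369 using transitions optimized on the reference, together with citrinin and decarboxycitrinin.

Identities will be reported as tentative without NMR, and citrinin-equivalent concentrations as semiquantitative and probably low.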